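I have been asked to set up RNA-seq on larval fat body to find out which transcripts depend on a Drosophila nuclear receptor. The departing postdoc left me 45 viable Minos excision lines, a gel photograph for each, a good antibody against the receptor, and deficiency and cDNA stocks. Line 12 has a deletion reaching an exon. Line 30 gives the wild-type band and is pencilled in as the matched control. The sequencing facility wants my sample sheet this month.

I should stain all 45 lines for the receptor before committing any genotype to that sheet. Every fold change will be measured against line 30, and all I know about it is the length of one PCR product. Minos can leave completely, sparing the exons, and the line can still have no detectable protein. If that happened here, I would compare two mutants and conclude that the receptor regulates almost nothing.

First I need to see the antibody signal vanish in a known null or in homozygous deficiency embryos. Then I will stain homozygous fat body from each line, with positive and null controls in every batch, and take unsaturated images.

For each image, S is mean nuclear intensity minus that image's background. The fraction remaining is (S_line − S_null)/(S_control − S_null), and the scatter among control larvae gives my cutoff. Any line that is repeatedly low stays, whatever its gel shows. Normally staining lines with no other hint of damage can go, apart from a few prospective controls.

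Next I will put the low lines and line 12 over the deficiency, and over an independent null if I can get one. I will score staining and a measurable phenotype against the matching heterozygotes, keep those that fail to complement, and try cDNA rescue.

After that comes sequencing of the whole gene, with its introns, in the candidates, the parent and the prospective control. The reference genome alone would confuse old polymorphisms with new damage. If only a tiny intronic change appears, I will check its conservation in other Drosophila species and keep the confirmed allele, without claiming that change is causal.

Line 30 earns its place only if its protein and phenotype are both normal. The precedent for this worry is a single allele, so it may well pass. Since blank staining could also mean a strong hypomorph, I will verify the main expression changes in a second allele.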